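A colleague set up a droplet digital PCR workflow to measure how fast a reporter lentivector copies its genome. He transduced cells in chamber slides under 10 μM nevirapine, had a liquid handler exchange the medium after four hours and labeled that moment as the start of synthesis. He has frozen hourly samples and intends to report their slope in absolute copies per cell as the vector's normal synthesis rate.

Measure recovery before calling that slope the normal rate. Synthesis may remain flat or rise slowly for hours after the exchange, and absolute counting cannot correct for that.

Repeat the run alongside untreated and continuously inhibited chambers, handled identically. Count early and late products at exchange, hourly and the following day, using one untreated reference. Accept the starting time only if pulsed samples promptly separate from continuous treatment and climb about as steeply as untreated samples initially do. Evidence across washing procedures is thin, so check this instrument's own routine.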